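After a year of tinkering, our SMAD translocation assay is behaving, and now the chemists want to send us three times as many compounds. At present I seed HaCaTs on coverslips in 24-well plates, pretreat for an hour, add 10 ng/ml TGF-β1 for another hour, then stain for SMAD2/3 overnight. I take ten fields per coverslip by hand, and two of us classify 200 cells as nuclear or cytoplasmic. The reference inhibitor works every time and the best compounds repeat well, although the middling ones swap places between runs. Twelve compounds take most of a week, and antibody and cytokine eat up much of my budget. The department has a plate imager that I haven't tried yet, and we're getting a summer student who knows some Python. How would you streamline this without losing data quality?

I'd move to 96-well imaging plates and have the plate imager measure a nuclear-to-cytoplasmic SMAD2/3 ratio for every cell. That removes the coverslip handling and manual scoring, and cuts reagent use per well roughly fivefold. It may also steady the middling compounds, because partial inhibition is exactly what a yes-or-no score handles badly.

Keep your treatment times and overnight stain. Start with about 8,000 to 10,000 cells per well in black, clear-bottom plates the day before, using 100 µl for treatment and 40 µl for antibody. Leave freshly seeded plates at room temperature for 20 minutes to settle evenly, fill the outer wells with PBS, and keep DMSO constant. Four to six fields at 20x should give you several hundred cells.

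Have the student build a CellProfiler pipeline that finds nuclei with DAPI and measures background-subtracted signal in each nucleus and a thin surrounding ring, which avoids outlining tightly packed HaCaTs. Python can then handle plate maps, curve fitting and flags for cell loss. Take the median per well, and treat separate days as your independent replicates. If the imager has its own translocation module, try that first, as it may be easier to maintain after the student leaves.

Before switching, run a plate of unstimulated, TGF-β1 and reference inhibitor controls, aiming for a Z′ of about 0.5 or better. Titrate the antibody and cytokine next. Around 1 to 2 ng/ml TGF-β1 is often enough, but settle the dose before comparing potencies. Then retest twelve old compounds spanning strong, middling and inactive.

For routine work, screen at two concentrations in duplicate, which fits 36 compounds on three plates with twelve control wells each. Take the promising ones into eight-point curves on three days, and give the chemists IC50s with confidence intervals, since some middling compounds may simply be tied. If the imager disappoints, the same analysis will work on images from your current microscope and still save you the scoring.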